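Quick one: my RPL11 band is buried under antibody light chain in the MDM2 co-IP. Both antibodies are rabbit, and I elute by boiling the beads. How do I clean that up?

Switch to a secondary that recognises only native IgG, such as rabbit TrueBlot or VeriBlot, starting at 1:1,000. It sees your blotting antibody but largely ignores the denatured IP antibody, so you can use leftover eluate. Boil with fresh 50 to 100 mM DTT, since incompletely reduced IgG still shows. An Fc-specific anti-rabbit secondary also works for RPL11, although the heavy chain will remain visible.

Run a 15% gel as well, to pull RPL11 at about 20 kDa away from light chain at 25 kDa, and transfer to a 0.2 µm membrane.

If the band is still obscured, try these in order:

- Use only 1 to 2 µg of IP antibody and elute in sample buffer without reductant for 10 minutes at 70 °C. Run it unreduced with your ordinary secondary, and most IgG stays near 150 kDa.
- Crosslink the antibody to the beads with BS3 or DMP, elute with 0.1 M glycine at pH 2.5, and neutralise with Tris. Check that MDM2 recovery survives crosslinking.
- Pull down with a mouse MDM2 antibody such as SMP14 and blot with a cross-adsorbed anti-rabbit secondary.

Alongside input and control IgG, include an antibody-plus-beads lane without lysate. Anything left near 20 kDa there comes from your reagents.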